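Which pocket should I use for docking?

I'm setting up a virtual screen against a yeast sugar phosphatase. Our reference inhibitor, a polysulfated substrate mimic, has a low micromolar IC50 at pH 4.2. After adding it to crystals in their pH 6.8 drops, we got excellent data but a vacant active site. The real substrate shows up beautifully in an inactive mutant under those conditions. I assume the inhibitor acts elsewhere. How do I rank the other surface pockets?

Best answer: Such maps often arise when an inhibitor is assayed at one pH and soaked at another. A charged mimic can lose roughly a hundredfold in potency across your gap while substrate still binds, so don't switch pockets yet. Measure IC50 from pH 6.8 to about 3 at fixed substrate concentration. Soak where inhibition is strongest and crystals survive, using fresh, concentrated buffer (try 0.6 M) and ligand near its solubility limit. Keep all three unchanged during cryoprotection. Evidence across enzymes is thin, so follow your curve, then choose the pocket from the new omit map.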